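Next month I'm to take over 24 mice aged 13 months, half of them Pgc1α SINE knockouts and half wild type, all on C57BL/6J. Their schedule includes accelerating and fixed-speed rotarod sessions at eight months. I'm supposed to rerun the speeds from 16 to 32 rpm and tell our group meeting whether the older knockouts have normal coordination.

I should expect a tie at every speed, and it won't answer the question. With rod experience, knockouts this old stay on as long as equally practised controls, yet they are impaired on a reversing rod they haven't met before. Five months off is no reason to treat mine as naive.

I'll keep the rerun and book one more session that week for two trials per mouse at 10 rpm, switching direction roughly every 15 seconds, with a 5-minute ceiling. My slide will list their previous sessions beside any null, and I'll give no verdict on coordination until the reversal latencies are in.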